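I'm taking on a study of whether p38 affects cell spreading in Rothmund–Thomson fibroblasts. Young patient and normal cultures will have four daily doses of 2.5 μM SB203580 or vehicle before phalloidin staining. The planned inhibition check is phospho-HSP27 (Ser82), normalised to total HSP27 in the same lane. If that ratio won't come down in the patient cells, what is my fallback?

Uneven loading would be the usual suspect, but a ratio within one lane already allows for it. I should think instead about the gap between what I inhibit and what I measure. With an intermediate in between, and side entrances to the pathway, the far end can stay lit after the top has been switched off.

My intermediate is MK2, and the side entrances are other Ser82 kinases. A flat ratio might persuade me to abandon images of cells that were inhibited all along.

From the little that is known, Rothmund–Thomson fibroblasts can show no reduction in this band under effective p38 blockade, even as normal cells respond. The explanation is unknown, and I don't need it to choose a fallback.

I'll reserve lysate from every culture for total MK2, p38's direct substrate, and run it for maximum separation around 45–50 kDa. Provided that the vehicle gives a doublet, losing the upper, activated band while keeping the lower confirms inhibition. In that case I'll analyse the images, with no repeat at a higher dose.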